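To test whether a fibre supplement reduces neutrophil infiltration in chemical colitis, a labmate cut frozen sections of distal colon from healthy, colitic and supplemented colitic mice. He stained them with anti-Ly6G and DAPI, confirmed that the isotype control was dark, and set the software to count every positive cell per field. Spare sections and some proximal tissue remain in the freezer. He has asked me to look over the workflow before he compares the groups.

These counts cannot yet be read as neutrophils. Distal absorptive colonocytes make Ly6G themselves, even in healthy mice, and could account for most of his positive cells. If fibre preserves the lining, it could appear to worsen infiltration.

The dark isotype control does not help, because the epithelial signal is real expression. Raising the threshold fails for the same reason. Nor can he subtract the healthy count, since these colonocytes can expand with inflammation or disappear with ulceration.

I recommend the following, with the new stain and epithelial exclusion mattering most.

1. Stain the spare sections for neutrophil elastase, EpCAM and DAPI. Myeloperoxidase can replace elastase, although it labels some monocytes. S100A8 or lipocalin-2 alone will not do, because inflamed epithelium can express both.
2. Try the panel first on healthy proximal, healthy distal and inflamed tissue. Adding Ly6G will show whether his clone and fixation detect the epithelial signal, which should be strong distally and weak or absent proximally.
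3. Compare sections taken at the same distance from the anus.
4. Have the software assign epithelial cells first, then count only EpCAM-negative, elastase-positive cells. Inspect a subset for ring-shaped or lobed nuclei.
5. Score crypt abscesses and intraepithelial neutrophils by eye, since adjacent signals overlap. If restaining proves impossible, confine automated Ly6G counts to lamina propria and submucosa.
6. Divide each mouse's total by the length of muscularis mucosae examined. Oedema swells the tissue and distorts counts per area.

Healthy distal colon should come out near zero. Unbroken rows of counted cells along the surface or crypts suggest that colonocytes are still getting through.

The expression pattern rests on limited evidence, mainly from female BALB/c mice, and this counting procedure has not been benchmarked, so he should not skip the pilot.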